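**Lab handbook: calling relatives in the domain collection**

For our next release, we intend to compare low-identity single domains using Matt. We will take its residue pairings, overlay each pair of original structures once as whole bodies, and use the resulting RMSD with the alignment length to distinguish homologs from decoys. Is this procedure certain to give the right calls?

It won't get every pair right, but length and rigid RMSD from Matt's matches largely separate distant homologs from random and sequence-similar decoys. Bent RMSD does worse, with decoys also fitting much more tightly after bending. The size of the gap remains unsettled.

1. Store the N matches from the bent alignment, before the final addition of short segments. These supply the correspondence between distorted relatives.
2. Compute RMSD from one Kabsch fit of all matched Cα atoms in the unmodified coordinates. This is the crucial step, because it keeps fragment movements out of the score.
3. Calculate RMSD − mN, with lower scores favoring homology, so that longer matches earn credit.
4. Adjust m and the cutoff for maximum rejection of random decoys at 90% sensitivity or better. This limits the loss of relatives.
5. Validate on unseen superfamilies with realistic decoys, since tuning data can flatter a rule.
6. Inspect missed homologs for large hinge motions, which one fit cannot accommodate. Scoring their domains separately is the first remedy to try.

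Use this procedure for the release.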